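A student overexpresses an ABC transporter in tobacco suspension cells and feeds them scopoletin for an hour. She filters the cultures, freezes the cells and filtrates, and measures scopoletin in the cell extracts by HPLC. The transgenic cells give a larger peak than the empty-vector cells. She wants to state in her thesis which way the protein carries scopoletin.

**Does the larger peak establish import?**

No. Tobacco cells rapidly glycosylate scopoletin. An exporter can drain the large glycoside store even while the small free pool rises.

**What should she measure?**

She should quantify scopoletin plus its glycosides, in moles per flask, in cells (C) and filtrate (M). After checking C + M against the dose, she should calculate the retained fraction, C/(C + M).

**How does that reveal direction?**

Retention below the control, with more in the filtrate, supports net export. Higher retention, with less in the filtrate, supports import.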